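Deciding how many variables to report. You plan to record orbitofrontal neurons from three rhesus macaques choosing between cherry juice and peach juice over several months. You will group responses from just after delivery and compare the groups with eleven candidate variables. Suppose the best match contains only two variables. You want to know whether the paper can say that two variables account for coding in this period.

Two is a count chosen by the matching score, and your claim depends on it. Here, peak adjusted mutual information (AMI), excluding two-cluster solutions, gives about half regression's number of variables and different ones. The true number is unknown, and the methods differ in pooling, stopping rules and possibly window. Check the count as follows.

1. Within one window, take trial-type means of task-related responses. Combine only sessions sharing trial types and similar relative values, after splitting bimodal groups and dropping outliers.
2. Give responses and candidates zero mean and unit length. Mirror the responses if either sign of coding is possible.
3. Obtain partitions U by spherical k-means at several cluster counts. Check that silhouettes exceed those for data shuffled within pool and trial type.
4. Obtain V for every subset by giving each response to the signed variable with the greatest cosine similarity. Record variables that must enter jointly.
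5. Score AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI the mutual information, E[MI] its value expected by chance and H entropy. Take a size-weighted mean across pools.
6. View all combinations of cluster and variable counts, leaving out each pool in turn to assess stability. With mirrored data, skip two-cluster peaks as likely artefacts.
7. Apply regression to those same responses, accepting variables while each accounts for at least 5% more of them.
8. Most importantly, generate artificial responses from known sets of variables, reproducing your trial types, correlations, noise and variation between sessions. Put them through both methods.

If AMI finds fewer variables than you planted, try regression's count first, with AMI choosing the members. If it finds the planted number, treat your low peak as a serious result and compare the methods in a single window.

Publish the best subset at each size beside the peak, and hold back the two-variable claim until the simulation shows that AMI can recover larger counts.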